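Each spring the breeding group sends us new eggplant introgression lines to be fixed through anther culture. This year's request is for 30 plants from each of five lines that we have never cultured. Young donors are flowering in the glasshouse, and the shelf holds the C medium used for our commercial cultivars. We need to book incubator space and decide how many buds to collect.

1. Pilot two media before booking, because some genotypes make only callus on C however many anthers you plate. The alternative contains 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. It can give direct embryos within a month, though evidence covers only one family.
2. Find the anther length richest in vacuolate microspores, often 5.5–6 mm, since wrongly staged anthers fail regardless.
3. Chill buds for 24 hours at 4 °C and surface-sterilise. Plate three replicates of 15 anthers per line and medium, concave side down.
4. Induce for eight days at 35 °C in darkness, then use 25 °C with 16-hour diffuse light. Subculture on R medium every 15 days.
5. Score callus and normal embryos separately, since growth alone misleads. Keep C wherever it yields well.
6. Divide the embryos required by normal embryos per plated anther. Expect to lose over half before acclimatisation.
7. Check ploidy and donor-heterozygous markers, because diploid regenerants may be somatic.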